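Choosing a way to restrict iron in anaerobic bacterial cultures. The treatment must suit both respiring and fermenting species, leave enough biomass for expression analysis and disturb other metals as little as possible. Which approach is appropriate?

Use a defined medium depleted with Chelex, then restore the other metals and add back measured amounts of iron. This leaves no chelator in the culture and lets you tune the limitation for each species.

Stir the buffer, carbon source and amino acids with about 10 g/L Chelex 100 for a few hours, filter and check the pH. Then add high-purity magnesium, calcium and iron-free trace metals. Use acid-washed bottles and stoppers, minimise contact with steel needles, and avoid sulfide, which precipitates metals.

After one low-iron preculture (iron-replete and washed for denitrifiers), test 0, 0.1, 0.3, 1, 3 and 30 µM anoxic ferrous sulfate. Choose a level giving 50 to 70% of the replete growth rate, and harvest 20 to 50 mL at matched exponential OD. Some fermenters need almost no iron, while nitrate-respiring Pseudomonas aeruginosa can stall without it yet barely induce starvation genes. That may not hold everywhere, so confirm each species' response with an uptake transcript, and check cellular metals by ICP-MS if possible.

Chelators are better in a few situations:

- For complex media, try 50 to 300 µM bathophenanthroline disulfonate, which binds ferrous iron outside the cell, though it can affect copper too.
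- For rapid time courses, 100 to 250 µM dipyridyl enters cells quickly but disturbs other metals more.
- If no iron level gives a denitrifier both growth and induction, try 10 µM calprotectin with 5 µM ferrous iron and 1 mM calcium. This protein binds ferrous iron but seems to leave enough for growth. It also binds zinc, manganese and nickel, so some changes won't reflect iron.

With any of these, include an iron rescue control. Skip deferoxamine, which prefers ferric iron and feeds some species.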